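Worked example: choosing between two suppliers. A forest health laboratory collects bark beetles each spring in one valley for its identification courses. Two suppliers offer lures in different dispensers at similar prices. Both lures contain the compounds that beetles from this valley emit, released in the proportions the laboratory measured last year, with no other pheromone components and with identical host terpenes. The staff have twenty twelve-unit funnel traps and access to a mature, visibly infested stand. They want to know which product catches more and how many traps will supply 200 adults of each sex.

Both products already reproduce the emissions of the population being trapped. Lure choice needs extra work when a recipe comes from beetles elsewhere, or retains a classic component that local insects scarcely make. Geographic variation can then leave every commercial option mismatched, and one must build local blends and try omitting that component. Here the profile is local and recent, and neither lure adds to it. An ordinary comparison of the two products is the right experiment.

First, divide the stand into ten blocks of two traps. Assign the products at random within each block, and keep all traps at least 15 m apart. Blocking prevents a patch of heavy infestation from favoring one supplier.

Second, empty all traps on the same dates throughout the flight. Sort the beetles by species and sex, record predators, and calculate a seasonal total for each trap. Should one sample be spilled, discard its partner for that date, so that both totals cover the same period.

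Third, fit a Poisson mixed model, count ~ lure + (1 | block). Check for overdispersion and use a negative binomial model if the counts are too variable. Compare the model with one lacking the lure term by a likelihood ratio test. With only two products, no Tukey adjustment is needed. Exponentiate the lure coefficient to obtain the catch ratio, and report its confidence interval.

Fourth, choose the product with the higher catch. If there is no clear difference, decide on handling, cost or predator bycatch.

Finally, calculate the traps required as 200 divided by the mean seasonal catch per trap of the scarcer sex, rounding up. Allow some spare traps, because abundance changes between years. The laboratory can then order the chosen product as sold.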